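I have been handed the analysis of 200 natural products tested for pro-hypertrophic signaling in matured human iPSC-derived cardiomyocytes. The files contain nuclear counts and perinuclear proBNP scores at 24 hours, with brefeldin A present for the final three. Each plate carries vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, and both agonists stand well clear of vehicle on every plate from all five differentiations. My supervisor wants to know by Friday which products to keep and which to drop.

A negative image is informative only if the assay can see a response of the size I care about. In human iPSC-derived cardiomyocytes, staining can pick up endothelin-1 yet overlook compounds that lift NPPA or NPPB transcripts a few fold. If endothelin-1 were my only responding control, I would need quantitative PCR on every product before dropping any.

But bryostatin-1 is a moderate stimulus, and these plates detect it every time, in the same cells and with the same stain as the samples. The sensitivity I would have worried about is already established here. I can make the decisions from the images.

First, I will check nuclear counts and flag wells with substantial cell loss. A low score in a dying culture tells me little, so those products need a lower dose.

Second, I will calculate the percentage of proBNP-positive cardiomyocytes in each well, using the same scoring rule for samples and controls. I will subtract the plate's vehicle mean from each value.

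Third, I will average replicate wells within each differentiation. That leaves five independent values per product, from which I can calculate a mean and confidence interval.

Fourth, I will fix a cutoff from the vehicle scatter before looking at product identities, making sure that bryostatin-1 sits comfortably above it.

Finally, I will keep products that reproducibly exceed the cutoff, drop those whose upper confidence limit is below it, and list the remainder for repeating. I will not demand larger cells, since the question concerns signaling.

Friday's report will say that the dropped products showed no response at the tested dose in an assay that detects a moderate agonist. It will make no claim about growth or about much weaker effects. If we change the line or culture conditions, I will look at the bryostatin-1 wells again.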